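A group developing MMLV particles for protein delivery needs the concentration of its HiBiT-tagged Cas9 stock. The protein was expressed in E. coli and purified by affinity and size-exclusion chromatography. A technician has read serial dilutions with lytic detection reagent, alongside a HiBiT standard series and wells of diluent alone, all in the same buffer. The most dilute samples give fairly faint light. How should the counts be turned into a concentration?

Begin by listing the sources of light in a well. Within the linear range, the reading is R = B + kC + bP. Here B is the reagent and instrument background, C is the tagged protein concentration, k is its response factor, P is the particle input, and b is the tag-independent signal per unit of particles.

The last term matters when MMLV/VSV-G particles are lysed, because they can give signal without HiBiT. A buffer well measures only B, so subtracting it leaves bP to be mistaken for protein. Matched untagged particles are then needed to estimate that term.

This Cas9, however, was purified from bacteria and contains no such particles. Thus P = 0, and the model reduces to R = B + kC. The diluent wells supply B, and the slope of the standard series supplies k, assuming that the tag responds similarly on both proteins.

Rearranging gives C = (R − B)/k. Apply this to wells within the quantifiable range, multiply each result by its dilution factor, and average. Ordinary buffer subtraction is correct for this stock.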